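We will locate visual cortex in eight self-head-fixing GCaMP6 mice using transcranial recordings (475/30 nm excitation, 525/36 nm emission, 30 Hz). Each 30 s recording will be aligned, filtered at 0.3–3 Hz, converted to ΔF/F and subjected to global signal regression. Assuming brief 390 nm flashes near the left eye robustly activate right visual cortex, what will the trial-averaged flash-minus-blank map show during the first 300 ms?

I'll start at the left eye, whose output mostly crosses to the right hemisphere. Cortical spikes should begin roughly 40–80 ms after the flash, with GCaMP6 brightening over the next 50–200 ms. The skull scatters that green light, blurring the patch without moving it much.

Other things could change the light reaching the camera. Increased blood volume absorbs it, but that mostly develops after roughly half a second. Flavoprotein fluorescence is also slower and usually well below a robust GCaMP response of a few percent. Alignment reduces movement, and reward effects shared with blanks subtract out. A flash-locked flinch could survive, but would tend to mark edges and vessels. I don't expect these to rival a focal calcium response within 300 ms.

The flash itself might also reach the window. The emission filter rejects 390 nm light, although stray violet light could excite some green fluorescence. A brief flash aimed at the eye should contribute little beside the continuous blue illumination, and any contribution would be recognisable in the unfiltered frames because it starts and stops with the flash.

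Then I ask what processing leaves behind. The window contains about nine frames, and the 0.3–3 Hz filter retains much of the calcium transient while rounding its onset. Global regression removes whatever follows the image-wide mean, including some of the visual response. Erasing the patch would require that response to be spread like the ordinary global fluctuations, whereas it is concentrated in a small part of the field. I expect some shrinkage and weak negative values elsewhere.

The map should show a clear positive patch over right posterior cortex, centred on V1 and probably extending into adjacent visual areas, with a weaker or absent left response. That will locate visual cortex. I wouldn't interpret the surrounding negatives as inhibition or take exact latency from the filtered trace.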